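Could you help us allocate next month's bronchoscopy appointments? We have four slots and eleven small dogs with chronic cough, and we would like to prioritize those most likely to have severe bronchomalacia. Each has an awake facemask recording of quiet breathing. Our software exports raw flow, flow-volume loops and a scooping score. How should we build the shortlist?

Sorting by scooping score is customary, but it could put severe cases last. These dogs can empty rapidly and then exhale a trickle for a long time, which hardly registers against volume.

Replot five to ten steady breaths per dog against time. Calculate the share of expiration remaining once flow has fallen below a quarter of its peak, counting until the next sustained inspiration. Shortlist dogs with medians above 0.14, after excluding leaks and resting pauses. That threshold is tentative, so compare it with blinded bronchoscopy findings, and keep clinically worrying dogs eligible whatever they score.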